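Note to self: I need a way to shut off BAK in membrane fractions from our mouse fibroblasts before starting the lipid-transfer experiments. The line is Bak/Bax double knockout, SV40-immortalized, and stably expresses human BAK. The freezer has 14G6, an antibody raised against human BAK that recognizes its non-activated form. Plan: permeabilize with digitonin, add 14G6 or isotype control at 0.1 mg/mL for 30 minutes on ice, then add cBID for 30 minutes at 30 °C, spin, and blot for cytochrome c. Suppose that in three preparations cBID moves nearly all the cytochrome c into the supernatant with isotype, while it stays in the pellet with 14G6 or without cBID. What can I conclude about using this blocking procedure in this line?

These fibroblasts lack mouse BAK and BAX, so cBID-driven cytochrome c release should run through the human BAK that 14G6 was raised against. There is no obvious second pore-former to bypass the antibody. Recognizing non-activated BAK wouldn't by itself make an antibody inhibitory, since binding could do nothing or even trigger activation, but the release experiment tests that directly.

Digitonin can damage mitochondrial outer membranes as well as opening the plasma membrane, and warming can make them leak. Yet cytochrome c stays in the pellet without cBID, so neither is causing appreciable release. The incubation on ice could slow later activation, but the isotype sample gets the same treatment and releases nearly everything.

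Antibody at 0.1 mg/mL also adds protein and storage buffer. The isotype controls for bulk immunoglobulin. Any azide would inhibit respiration, which BAK pore formation doesn't require, and glycerol from a reasonably concentrated stock is unlikely to produce an almost complete block. Antibody light chains can appear on a blot, but they run well above cytochrome c. Low salt could leave cytochrome c stuck to permeabilized membranes, except that it escapes freely in the same assay buffer with isotype.

Could 14G6 be acting on cBID instead? That would require an unrelated cross-reaction, whereas holding its known target in the resting conformation explains the result simply. Agreement across three preparations also makes a handling accident improbable. BAK remains in the membrane, of course, so what I am measuring is the loss of its permeabilizing activity.

I would conclude that this procedure blocks cBID-induced, BAK-dependent outer membrane permeabilization in this line under the tested conditions, and I would go ahead with it. My one precaution is to keep 14G6 present at the same concentration during lipid transfer, with a cytochrome c blot at the end of the first run to confirm that the block lasts. I am confident that it is fit for this purpose.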